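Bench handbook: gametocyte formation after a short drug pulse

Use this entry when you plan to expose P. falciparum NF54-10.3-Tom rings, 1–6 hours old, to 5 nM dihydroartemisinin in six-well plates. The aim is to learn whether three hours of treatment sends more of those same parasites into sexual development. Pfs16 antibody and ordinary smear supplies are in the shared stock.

1. Plan on Giemsa counts, because this pulse increases same-cycle Pfs16 staining while smear and reporter counts hardly shift.
2. Wash treated and untreated wells on day 0 to end exposure.
3. Measure day-1 parasitaemia before schizont rupture to capture the starting population.
4. Maintain 50 mM N-acetylglucosamine from day 1 to prevent multiplication.
5. Calculate 100 × day-4 gametocytaemia / day-1 parasitaemia. Record both counts, since a reduced denominator raises the percentage.
6. Report this as conversion. Enter any Pfs16-only increase as marker positivity, leaving conversion unconfirmed.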